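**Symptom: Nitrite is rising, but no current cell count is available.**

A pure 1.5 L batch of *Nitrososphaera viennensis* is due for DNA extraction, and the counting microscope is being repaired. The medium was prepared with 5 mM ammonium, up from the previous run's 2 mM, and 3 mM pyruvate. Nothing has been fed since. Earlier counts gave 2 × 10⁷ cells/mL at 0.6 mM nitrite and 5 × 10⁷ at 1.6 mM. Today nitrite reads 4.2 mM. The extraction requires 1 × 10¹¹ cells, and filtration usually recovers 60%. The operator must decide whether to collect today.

**Assessment.** Estimate the density from nitrite and proceed. That conversion becomes misleading when ammonium has outstripped the pyruvate that scavenges the cells' peroxide. Multiplication can then cease while oxidation carries on, making the culture seem denser than it is. The working requirement is one mole of pyruvate for every two moles of ammonium supplied. This batch calls for 2.5 mM and received 3 mM, with no later feeds to alter the balance. It needs neither a supplement nor a downward correction.

**Procedure.**

1. Confirm that the nitrite sample was diluted into the range of the standards and that the dilution was included in the result.
2. Take the slope between the two early counts. A rise of 3 × 10⁷ cells/mL over 1.0 mM nitrite gives 3 × 10⁷ cells/mL per mM, within the expected batch range of roughly 3–3.5 × 10⁷.
3. Multiply the slope by the nitrite formed since the later count. The additional 2.6 mM represents 7.8 × 10⁷ new cells per mL.
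4. Add the 5 × 10⁷ already present. The current density is about 1.3 × 10⁸ cells/mL.
5. Calculate the volume as cells required ÷ (density × fraction recovered). Here, 1 × 10¹¹ ÷ (1.3 × 10⁸ × 0.60) is about 1,300 mL.
6. Compare this with the volume available. Filtering the whole 1.5 L should deliver about 1.15 × 10¹¹ cells, which leaves a modest margin.

**Resolution.** Collect the entire batch today. There is no need to wait for the microscope. Record the density as an estimate from nitrite, together with the slope and the recovery assumed, and quantify the extracted DNA as you normally would before using it. The same medium recipe can be kept for the next batch at this ammonium concentration.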